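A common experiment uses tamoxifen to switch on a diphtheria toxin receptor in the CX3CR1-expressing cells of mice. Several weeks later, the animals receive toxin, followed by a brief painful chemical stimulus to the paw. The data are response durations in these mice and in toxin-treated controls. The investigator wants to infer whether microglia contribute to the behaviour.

Place both stimulus and measurement on day 3, taking the final toxin dose as day 0. This choice follows from how the cells turn over.

Tamoxifen marks macrophages and monocytes as well as microglia. A population escapes ablation if unmarked cells replace it during the wait. Three weeks suffices to spare blood and paw skin, but resident macrophages of the dorsal root ganglia remain susceptible. Immediately after toxin, then, two populations that promote pain are probably missing, and one behavioural difference cannot separate them.

Now define R as cell density divided by control density. Attribution requires R(cord) to be low while R(ganglion) and R(skin) are approximately one. Ganglion density is still reduced on day 2 and recovers on day 3, whereas cord density stays low across days 2–4. Day 3 is thus the earliest solution.

These kinetics rest on little evidence, so pilot your regimen and obtain all three ratios by staining the tested animals. Behaviour alone cannot supply them. Pain models spanning several days outlast the window and require a complementary approach.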